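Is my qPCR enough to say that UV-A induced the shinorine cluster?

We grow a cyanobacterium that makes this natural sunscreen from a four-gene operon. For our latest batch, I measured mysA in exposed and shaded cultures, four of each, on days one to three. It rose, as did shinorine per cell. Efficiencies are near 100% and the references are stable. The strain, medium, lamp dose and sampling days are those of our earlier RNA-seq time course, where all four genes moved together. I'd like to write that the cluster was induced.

Your earlier time course is the deciding detail, because it shows mysA tracking the other three genes in this strain, under this exposure, on these days. You can go ahead with mysA as the marker.

A lone gene is risky when the only reason for trusting it is that it shares an operon with the rest. Neighbors can respond to a stress in opposite directions, or some may not respond at all, and you then need to assay each to find out. Your lab has already done that for these conditions, so there is no need to order more primers.

Do the ordinary calculation. For each culture and day, take mysA Cq minus the mean Cq of the references. Subtract the exposed group's average from the shaded group's average to obtain the log2 fold change, and give a confidence interval using cultures as the replicates. Show shinorine per cell next to it.

Provided the intervals support the rise, write that the cluster was induced, as measured by mysA, and point readers to your RNA-seq data for the choice of marker.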